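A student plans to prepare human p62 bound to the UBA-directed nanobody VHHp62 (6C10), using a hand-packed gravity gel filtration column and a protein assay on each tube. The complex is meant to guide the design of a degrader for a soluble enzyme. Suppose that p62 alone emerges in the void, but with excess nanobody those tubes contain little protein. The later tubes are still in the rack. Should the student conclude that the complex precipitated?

**1. Do nearly empty void tubes show that the protein was lost?**

No. That reading assumes binding can only make p62 larger. This nanobody breaks up p62 oligomers, although it binds far from the PB1 domain that assembles them. How it does so is unknown. The smaller species elute later on a gravity column too, provided the resin resolves them.

**2. How can the student tell what happened?**

Run every tube on a gel, since a protein assay cannot distinguish p62 from nanobody. Spin some of the starting mixture to check for precipitate, and look for fragments that would indicate proteolysis. Pass nanobody alone and the assembly-defective K7A/D69A mutant through the same column. Full-length p62 in later tubes, near the mutant, indicates disruption.

**3. What would that mean for the degrader?**

Such a degrader can remove mitochondria yet miss soluble cargo, probably because p62 assembly is lost, though blocked ubiquitin binding could also explain it. For this enzyme, the student should first try a binder that leaves both functions intact.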